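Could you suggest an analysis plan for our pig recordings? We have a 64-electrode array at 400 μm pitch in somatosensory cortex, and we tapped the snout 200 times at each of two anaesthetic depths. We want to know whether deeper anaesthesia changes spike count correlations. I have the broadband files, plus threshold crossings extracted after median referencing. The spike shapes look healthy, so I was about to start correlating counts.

Go back to the broadband files and whiten across channels before extracting crossings again. Median referencing leaves background shared among groups of electrodes, which can trip their thresholds simultaneously without spoiling spike shapes. If anaesthesia changes that background, it could mimic a change in neural correlation.

For each depth, measure how often crossings coincide within ±0.5 ms. A partner firing at 10 spikes/s gives about 1% by chance. If you are already there, whitening may add little.

Take the 300 Hz high-passed, median-referenced voltage X from live channels, decompose its covariance as EΛEᵀ, and calculate W = E(Λ + εI)^(−1/2)Eᵀ with a small stabilizing ε. Flag events exceeding 3σ in WX. Recalculate the covariance from X without them, so that it reflects background alone, and apply the updated W to everything. Start detection at −6σ, discard deflections beyond 20σ, and keep the deeper of minima within 0.2 ms.

This approach has had little validation, so verify in your pigs that excess coincidences fade and waveforms persist. Then compare depths at matched firing rates, because fewer spikes alone can reduce correlations.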